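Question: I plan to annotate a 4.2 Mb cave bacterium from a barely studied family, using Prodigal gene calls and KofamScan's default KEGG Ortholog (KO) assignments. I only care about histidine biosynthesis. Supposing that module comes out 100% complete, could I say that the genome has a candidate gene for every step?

Best answer: You are judging an unusual organism by cutoffs set on familiar ones. Such cutoffs reject real but atypical cases, so some divergent proteins may well go unnamed. But that can only lower completeness, and your module would have no gaps left to fill.

Inflation would need another source. MicrobeAnnotator v2.05 has one: it accepts any hit to a profile lacking a bit score threshold, so those KOs need removal or rescoring. KofamScan skips them by default.

So yes, you could. Recovering weaker hits that all agree on one KO helps with apparent gaps, but cannot change your answer. Run the defaults and report the candidates.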